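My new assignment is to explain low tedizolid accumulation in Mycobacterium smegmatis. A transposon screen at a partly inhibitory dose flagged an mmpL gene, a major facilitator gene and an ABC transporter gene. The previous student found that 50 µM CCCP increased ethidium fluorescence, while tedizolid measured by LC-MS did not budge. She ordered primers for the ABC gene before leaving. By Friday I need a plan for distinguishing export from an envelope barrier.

All three genes stay in. Choosing the ABC gene assumes that CCCP would have exposed any proton-driven export, yet a dose sufficient for ethidium can leave another substrate unaffected. Support for that warning is slim, and substrate differences, cell density or exposure time might explain it. I'll rerun both assays under matching conditions, without treating a second null as an exclusion.

First I'll build inducible CRISPRi strains and confirm tedizolid sensitization. My controls will be a non-targeting guide and family members that the screen did not flag.

Sensitization could also reflect a damaged envelope, so the central experiment compares cells that can pump with cells that cannot. After 18–24 hours of depletion, half of every culture goes into paraformaldehyde for an hour, at 4% for LC-MS or 2% for ethidium. Before trusting it, I need CCCP to raise ethidium in live cells alone, and a known wall defect to raise it in both preparations.

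Next come four hours with 20 µM tedizolid, two cold washes and LC-MS. With both signals normalized to the internal standard, I'll compute:

A = pellet signal / (initial medium signal × optical density)

R = A(depleted) / A(undepleted)

Fixation moves the baseline, so each preparation gets its own R, compared across biological replicates. An R above one that disappears on fixation points to efflux. One that persists points to permeability, though efflux could coexist. Calcein AM provides a separate envelope check and should be unaffected by losing a selective pump.

Last, I'll complement with the guide-resistant gene and its operon partner, beside a predicted transport-inactive version at similar abundance. If only the working protein lowers tedizolid, activity is required. I'll measure accumulation because inactive protein can partly rescue growth.

Friday's plan should acknowledge that this cannot prove direct transport, that overlapping pumps may mask a knockdown, and that metabolism-dependent uptake or breakdown would spoil the fixed comparison.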